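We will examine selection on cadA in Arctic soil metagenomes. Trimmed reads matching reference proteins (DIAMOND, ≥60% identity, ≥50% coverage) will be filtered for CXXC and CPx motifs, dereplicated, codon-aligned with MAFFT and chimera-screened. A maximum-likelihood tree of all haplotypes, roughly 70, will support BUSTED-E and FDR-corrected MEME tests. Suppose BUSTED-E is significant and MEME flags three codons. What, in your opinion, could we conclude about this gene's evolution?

The obvious reading is that cadA has undergone episodic diversifying selection, with three codons as candidate targets. BUSTED-E adds some confidence because it absorbs part of the signal caused by alignment errors.

That reading assumes the haplotypes are all versions of one gene, which no step establishes. A 60% identity cutoff should exclude most distant copper pumps if the references are well curated, but it can admit related cadmium, zinc and lead transporter paralogues. CXXC and CPx motifs are shared across these families. Pooling would not automatically push dN/dS above one, but a few sites changing on branches between subfamilies could drive both tests, and synonymous saturation makes those long branches unreliable. Neither chimera screening nor FDR correction addresses this.

Place the haplotypes in a tree with characterised P1B ATPases, see which branches carry the three signals, and repeat the tests within a well-supported cadA clade. Until then, the result suggests episodic selection somewhere among cadA-like sequences, but does not establish diversifying selection within cadA itself.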